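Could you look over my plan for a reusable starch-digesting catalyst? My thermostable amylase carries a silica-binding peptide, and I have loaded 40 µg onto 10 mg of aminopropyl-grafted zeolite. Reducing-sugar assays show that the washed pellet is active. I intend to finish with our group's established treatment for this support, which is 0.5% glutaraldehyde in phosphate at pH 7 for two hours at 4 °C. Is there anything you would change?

Keep your recipe. Short, cold treatments can require about 10% glutaraldehyde on bare zeolite, where the absence of amines means that proteins must be netted to one another. Your aminopropyl groups let glutaraldehyde tie each enzyme directly to the surface, so that reasoning does not apply. Suspend the pellet in 196 µL of buffer plus 4 µL of 25% stock, incubate as planned, and wash thoroughly. As with any new enzyme, check retained activity and elution afterwards, and titrate on this support if either disappoints.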